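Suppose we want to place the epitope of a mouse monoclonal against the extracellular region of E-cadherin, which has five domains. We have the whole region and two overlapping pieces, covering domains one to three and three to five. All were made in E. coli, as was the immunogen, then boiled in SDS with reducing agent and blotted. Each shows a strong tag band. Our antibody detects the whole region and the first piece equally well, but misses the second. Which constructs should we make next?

Before we drop that second piece, let us ask when a blank fragment can hide the right domain. It can happen with antibodies that recognize glycans. A large piece fails, yet a smaller domain within it binds, possibly because moving the boundaries changes how the sugars are processed or how the epitope is exposed. With such an antibody, we would test every domain regardless.

Now look at where our proteins came from. Ordinary E. coli does not glycosylate them, and the antibody binds perfectly well, so it needs no sugar. We also unfolded everything before blotting, which leaves little opportunity for one domain to cover another. We are following a linear stretch of amino acids, and the tag tells us that the negative piece reached the membrane.

So we narrow things down in the ordinary way. Domain three lies in both pieces, which makes one and two our candidates. Express those separately, and blot them beside the positive piece. Then cover whichever binds with overlapping peptides. If neither binds, look at the junctions.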